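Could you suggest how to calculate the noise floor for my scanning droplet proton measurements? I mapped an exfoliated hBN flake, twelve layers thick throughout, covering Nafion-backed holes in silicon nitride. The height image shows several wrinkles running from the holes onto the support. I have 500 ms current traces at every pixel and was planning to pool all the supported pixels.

Go ahead and pool them. Supported wrinkles need separate treatment when protons can cross the crystal, as in monolayer hBN, and then follow the cavity beneath to a polymer-backed hole. Your flake is twelve layers thick, which blocks that first crossing, so its wrinkles have no proton supply from the droplet.

Average the last 100 ms of each trace to avoid the landing transient, and confirm that the droplet made contact. Then use the mean across supported pixels as your offset and their standard deviation as your noise.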